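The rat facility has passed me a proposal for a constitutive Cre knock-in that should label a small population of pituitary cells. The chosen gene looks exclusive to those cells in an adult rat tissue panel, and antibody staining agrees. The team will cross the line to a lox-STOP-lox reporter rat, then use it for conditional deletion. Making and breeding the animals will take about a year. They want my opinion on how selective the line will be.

The panel and the staining tell me where the gene is on now. Cre will also mark every descendant of any cell that recombined earlier. In mice, Tnfrsf17 (BCMA) looks just as exclusive, with a direct reporter confined to antibody-secreting cells. Yet constitutive BCMA-Cre labels the whole body, roughly a hundredfold or more beyond the adult prediction. The gene is briefly transcribed in 4- to 8-cell embryos. That explanation rests on one line and separate transcriptomes, but the logic of inherited marks applies equally to rats.

First, and before anyone orders a construct, I will gather rat transcriptomes for oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, implantation and early post-implantation. Where stages are missing, mouse data can offer a hint, and RT-qPCR on staged rat embryos can fill the gap.

Second, I will plot each stage separately. Blastocysts alone would miss BCMA, which is off again by then. Stopping at the blastocyst is unsafe too, since mouse Mct8-Cre leaves blastocysts unlabeled but marks virtually everything by midgestation.

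Third, if early transcripts appear, I will tell the team to plan for mosaic or body-wide recombination, including deletion of their floxed gene. I cannot give them a safe expression level, because none is established. I would suggest a direct reporter for labeling and adult-induced CreERT2, validated with uninduced controls, for deletion.

Fourth, whatever the profile shows, we will examine the first reporter litter before expanding. I want pituitary, blood and several unrelated organs from carriers and Cre-negative reporter littermates. Broad labeling only in carriers suggests embryonic activity. Labeling without inherited Cre suggests parental germline recombination or maternal carryover.

Finally, we will test the floxed target itself in those tissues, since it may recombine less readily than the reporter. For now, my answer is that selectivity remains unknown.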